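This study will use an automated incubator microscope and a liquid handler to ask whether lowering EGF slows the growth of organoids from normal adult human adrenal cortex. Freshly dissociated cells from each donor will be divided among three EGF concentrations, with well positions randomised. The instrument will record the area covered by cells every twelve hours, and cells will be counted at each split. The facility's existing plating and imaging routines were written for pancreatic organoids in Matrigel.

All arms will be plated without matrix, and the facility's routines will be adapted to floating aggregates. Adult adrenocortical cells form organoids by self-assembly, which gel probably impedes. In Matrigel they tend to grow adherently and are mostly lost at the split, so increasing image area could reflect spreading while recoverable yield collapses in every arm.

Plates with 24 wells will receive 1.6% Pluronic F-127 in PBS for two hours at room temperature, followed by two PBS washes. Each well will be seeded with about 30,000 cells. The handler will exchange medium every three days, aspirating above the settled aggregates.

The primary outcome will be expansion, defined as cells recovered divided by cells seeded. Its logarithm will be compared between EGF concentrations within donors, through passage three only, because growth declines markedly afterwards. Image area will be secondary. Wells showing spreading on plastic in the first week will be flagged for suspected coating failure.

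Support for this format is still narrow. Should imaging require a matrix, we will first check recovery after passaging on spare cells.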